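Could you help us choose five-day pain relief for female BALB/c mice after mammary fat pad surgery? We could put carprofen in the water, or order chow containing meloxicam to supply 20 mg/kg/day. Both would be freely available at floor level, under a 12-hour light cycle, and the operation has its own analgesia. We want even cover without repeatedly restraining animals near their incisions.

Sore mice can struggle to reach food and water, but floor-level access takes care of that. What separates your options is whether the drug outlasts the lulls in the behaviour that delivers it. A compound that leaves the body quickly drains away during each rest period, even in an animal that consumes its whole ration.

Mice feed, as they drink, mostly after dark. Meloxicam has a mouse half-life of roughly 2.3 hours, so about a sixth remains after six hours without intake. In C57BL/6J mice given it in water, daytime levels fall short of the estimated therapeutic range despite on-target consumption. Five days at 20 mg/kg/day can also injure the gut, and females in particular can become gravely ill. For chow and BALB/c mice these are suspicions, but weighing the food would reveal neither problem.

I would take carprofen, which has better evidence of steady levels from a bottle, and settle the dose with your veterinarian. If that regimen is untested in your strain, measure plasma just before lights-on and just before lights-off, near the start and end of treatment. Both times should show adequate levels before you rely on it. Include stomach and small-intestine histology, and confirm pain relief for this operation.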